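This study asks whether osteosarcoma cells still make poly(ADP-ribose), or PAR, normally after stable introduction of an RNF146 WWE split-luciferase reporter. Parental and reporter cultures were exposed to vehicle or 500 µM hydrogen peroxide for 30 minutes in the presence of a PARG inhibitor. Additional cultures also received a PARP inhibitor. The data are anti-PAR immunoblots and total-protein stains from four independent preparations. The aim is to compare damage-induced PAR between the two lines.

Quantify the whole PAR smear in every lane, subtract local background, and divide by that lane's total protein. Use the same molecular weight boundaries throughout, and accept only unsaturated exposures.

All 500 µM samples will enter the analysis as collected. Such a dose is a problem when PAR is inferred from the reporter's luminescence, which can be suppressed above about 50 µM peroxide. Here an antibody detects the polymer on a membrane, and the activity of the cells' luciferase contributes nothing to the measurement. The conventional dose is appropriate, and neither a low-dose series nor a nonbinding reporter line is needed.

For each line and preparation, calculate induced PAR as the normalized peroxide value minus the normalized vehicle value. Divide the reporter line's result by the parental result from the same blot. Report the geometric mean of the four ratios with a 95% confidence interval calculated on the log scale. Loss of the smear with PARP inhibition will confirm specificity. A consistently weaker smear will be read as less accumulated PAR.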